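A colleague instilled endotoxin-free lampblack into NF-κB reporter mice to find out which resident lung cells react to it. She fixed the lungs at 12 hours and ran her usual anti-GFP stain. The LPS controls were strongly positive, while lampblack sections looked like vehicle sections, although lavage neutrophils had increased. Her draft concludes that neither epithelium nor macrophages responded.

The staining cannot support that conclusion. Mild sterile inflammation can leave this reporter undetectable in all cell types, and her positive control tests only a powerful stimulus. The neutrophils indicate that something responded.

She should repeat the exposure, purify type II cells and macrophages, and measure Cxcl1, Cxcl5, Tnf and Nfkbia by qPCR, including earlier macrophage samples. Any fraction showing several targets reproducibly above its own vehicle baseline counts as responsive, with no GFP confirmation needed. Until then, the draft should say that the responding cells remain unidentified.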